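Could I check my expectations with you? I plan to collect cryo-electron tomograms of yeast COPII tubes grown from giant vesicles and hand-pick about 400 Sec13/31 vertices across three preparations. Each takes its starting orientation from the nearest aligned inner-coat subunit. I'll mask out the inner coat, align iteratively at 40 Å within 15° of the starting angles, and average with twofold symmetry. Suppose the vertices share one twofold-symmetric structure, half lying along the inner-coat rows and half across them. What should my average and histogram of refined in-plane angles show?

The key issue is which orientations the alignment can reach. Every vertex starts in the frame of its neighbouring inner-coat subunit. The roughly 200 lying along the rows therefore start near the correct angle, while the 200 lying across them start about 90° away. A 15° search leaves those at least 75° from their correct orientation. Twofold symmetry does not help, because it equates 0° with 180° while leaving 90° distinct. Masking the inner coat removes its density but retains its influence through the starting angles.

Even if the search window were recentred each round, the misoriented half would be unlikely to walk through 90°. A vertex has four rods leaving it, so a quarter-turned copy can overlap the reference reasonably well at 40 Å and settle into a local optimum. The reference itself also begins as an equal mixture, giving little incentive to rotate. The error would be harmless to the map only if the vertex were effectively fourfold symmetric at this resolution, and even then the histogram would miss the second population.

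The average should therefore be a superposition of the true vertex and its 90° rotation. It will look like a plausible, roughly fourfold cross, with a blurred centre and possibly broadened or split arms. The histogram should show one cluster within ±15° of the inner-coat direction, perhaps with shoulders or accumulation at the limits, and no peak at 90°. That would falsely suggest that all vertices lie parallel to the rows.

To recover the real arrangement, search the full 180° in-plane range while keeping the membrane normal constrained, or test each vertex from both 0° and 90°. Break the mixed reference's near-fourfold symmetry by classification or by seeding from a few clear vertices. The result should then be a sharper twofold average and two roughly equal peaks 90° apart.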